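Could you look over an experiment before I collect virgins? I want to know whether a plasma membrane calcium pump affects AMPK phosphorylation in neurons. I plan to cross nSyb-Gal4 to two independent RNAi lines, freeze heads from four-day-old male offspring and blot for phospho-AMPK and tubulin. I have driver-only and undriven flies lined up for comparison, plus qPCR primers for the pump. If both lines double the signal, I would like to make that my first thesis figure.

Add one cross before anything else: nSyb-Gal4 to a hairpin with no fly target, such as one against a C. elegans gene. In young male heads, that cross alone gives about two to three times the driver-only phospho-AMPK signal, occasionally a bit less. You could therefore get your doubling without the pump being involved.

Your present controls would miss this because neither expresses a hairpin. Both of your RNAi lines could produce the same artifact, and qPCR would tell you only that the transcript dropped. Here is how I would proceed.

1. Choose the non-targeting line from the same genetic background as your pump lines if you can, and use the same driver stock throughout.
2. Cross the driver to two or three hairpins against unrelated genes as well. They show how much lines vary, although any of them might have a real effect of its own.
3. Keep the driver-only and undriven groups, which still reveal effects of the driver or insertion by itself.
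4. Rear everything together and collect about six independent pools of male heads per genotype at four days.
5. Load knockdowns and controls on the same gels, and divide each phospho-AMPK signal by its tubulin signal.
6. Compare each pump line directly with the non-targeting line, and plot the unrelated hairpins next to them.

Suppose a pump line reads 2.4 times driver-only and the non-targeting line reads 2.2. The relevant ratio is then about 1.1. If that falls within your control spread, it gives no support for a role, though it does not exclude one. A sixfold rise against the same control, well clear of the other lines, would probably be specific and worth testing with an RNAi-resistant rescue.

Build the figure around the comparison with the non-targeting hairpin, and claim an effect of the pump only if you clearly exceed it.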